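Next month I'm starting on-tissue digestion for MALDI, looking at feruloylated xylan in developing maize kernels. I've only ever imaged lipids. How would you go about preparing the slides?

I'd wash the sections, spray on xylanase plus acetylxylan esterase, incubate them humid and finish with DHB. Young grain xylan can be heavily acetylated, and on a TOF the M+2 isotopes of acetylated fragments mask weak feruloylated peaks. Start here:

1. Freeze kernels in 2 to 4% CMC, avoiding OCT. Cut at 15 to 20 µm near minus 20 °C, thaw-mount on polylysine-coated ITO and dry. Older, crumbly kernels may need cryofilm.
2. Wash in 70% ethanol twice and then 100%, a minute or two each, to reduce sugars and lipids.
3. Desalt a GH10 xylanase (about 10 U/mL) and a CE6 acetylxylan esterase into 20 mM ammonium acetate, pH 5.5. Check that the mixture spares a feruloylated standard. Avoid the ammonium bicarbonate in trypsin protocols, which strips ferulate.
4. Spray in light passes, as visible droplets blur the image.
5. Incubate for three hours at 37 to 40 °C in a dark, humid box. Prewarm both box and slide to prevent condensation.
6. Dry, then spray DHB at 20 mg/mL in 50% acetonitrile with 1 mM NaCl.

In positive mode, look near m/z 613.2 and 745.2 for sodium adducts of feruloylated fragments with three and four pentoses. Increase the esterase until the acetylated peaks at 611.2 and 743.2 vanish. Include buffer-only and xylanase-only sections. Maize may be less affected than wheat, so drop the esterase if xylanase alone gives no 42 Da acetyl ladders at any stage.

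Before imaging, try a hand-spotted enzyme droplet on a spare section. If that works but spraying doesn't, spray wetter or incubate longer. Expect weaker signal from older pericarp, whose xylan resists digestion despite abundant ferulate, and add a purified amylase pretreatment only if starch interferes.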